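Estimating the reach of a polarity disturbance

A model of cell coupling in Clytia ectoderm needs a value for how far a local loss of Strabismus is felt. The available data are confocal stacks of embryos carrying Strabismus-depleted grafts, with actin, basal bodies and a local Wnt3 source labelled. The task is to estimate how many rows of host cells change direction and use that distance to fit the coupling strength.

The usual approach averages reoriented rows around every living graft, but this can mix two causes. An incompletely integrated graft can itself become an aboral pole, turning distant cells regardless of knockdown.

Before viewing polarity, examine actin in side views and surface reconstructions of uncompressed embryos. Set aside grafts showing protrusion, rosettes or smooth borders ringed by elongated cells. Fit only the remainder, accounting for distance from Wnt3, which can mask reversal nearby. Expect aboral reversal with normal oral and lateral neighbours, but check each side separately, because evidence for this pattern is limited.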